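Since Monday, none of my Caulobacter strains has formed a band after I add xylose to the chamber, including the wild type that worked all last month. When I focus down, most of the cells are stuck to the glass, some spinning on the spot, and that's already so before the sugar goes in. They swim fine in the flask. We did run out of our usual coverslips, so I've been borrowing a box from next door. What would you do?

The borrowed coverslips are my best bet. Cells spinning on the spot are tethered with working motors, and since they swim in the flask and stick before xylose goes in, you are probably just losing the swimmers that would form the band. Read the box and ask next door whether the glass is coated or treated, especially with polylysine or aminosilane. Even plain glass varies between brands.

Reorder your usual ones and scrounge a few meanwhile. Put one wild-type culture on the old type, the borrowed type and cleaned borrowed glass, then compare the fraction swimming at two and ten minutes. If only the old or cleaned glass keeps them swimming, add xylose to confirm that the band returns.

To clean plain coverslips, sonicate for 15 minutes in 1 M KOH, rinse very thoroughly in ultrapure water and dry them. If they are coated, find another box. You can also try blocking with 1% BSA for 15 to 30 minutes and rinsing with assay medium, though BSA may not stop holdfast attachment. Treat the slide too, and use the same preparation for every strain.

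If cells also stick to the old type, suspect a new batch of medium or buffer, since salts and pH affect adhesion. Remake it and compare with any of last month's stock. After that, look at the cultures. More rosettes or a heavier ring on the flask would suggest increased holdfast production, so restart from the freezer and harvest at an OD600 of about 0.3 to 0.5. I would only replace the xylose if free swimming returns without a band.

For now, load the chamber immediately before use, because Caulobacter swarmers can make holdfast very quickly on touching a surface. If sticking remains a nuisance and your strains are CB15 derivatives, a holdfast-deficient background such as NA1000 is the lasting fix. I wouldn't count any of this week's runs as chemotaxis negatives.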